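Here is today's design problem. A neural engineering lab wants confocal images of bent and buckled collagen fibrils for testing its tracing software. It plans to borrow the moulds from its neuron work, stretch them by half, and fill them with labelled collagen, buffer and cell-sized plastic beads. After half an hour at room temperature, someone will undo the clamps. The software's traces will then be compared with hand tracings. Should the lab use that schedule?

Some of you will be uneasy about that half hour, so let us recall when it matters. Put embryonic hippocampal neurons in this collagen, with this stretch and this wait, and few will be alive on day 3, even though most look fine at two hours. For those cultures you let go at about five minutes, and you assess survival on the third day.

Now read the ingredients again. We have collagen, buffer and plastic beads. We don't know whether neurons are killed by the release of a firm gel or by sitting without medium, but neither possibility matters to a bead.

And what does the lab want to see? It wants buckled fibrils, which are just what late release produces. Undoing the clamps at five minutes would swing short, young fibrils into line and deprive the software of the shapes it is meant to be tested on. Expect a wrinkled surface as well, since that comes with late release.

So the answer is yes. Let the gel set, undo the clamps and collect the images.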